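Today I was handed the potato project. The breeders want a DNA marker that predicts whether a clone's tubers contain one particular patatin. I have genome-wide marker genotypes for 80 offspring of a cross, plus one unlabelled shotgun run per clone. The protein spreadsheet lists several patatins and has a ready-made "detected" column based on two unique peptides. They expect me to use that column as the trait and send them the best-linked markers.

My mapping depends on that column being right. Patatins are so alike that clones without this gene could still register several unique peptides, blurring the linkage. Requiring none might erase my negative class.

I will rebuild the trait from peptides exclusive to this patatin. Their combined footprint across all clones becomes my denominator for coverage, which I will plot against their mean count per clone. If groups separate, strong and nearly complete means present, while faint and fragmentary means probably absent. I will code doubtful clones as missing and sequence representatives before mapping.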